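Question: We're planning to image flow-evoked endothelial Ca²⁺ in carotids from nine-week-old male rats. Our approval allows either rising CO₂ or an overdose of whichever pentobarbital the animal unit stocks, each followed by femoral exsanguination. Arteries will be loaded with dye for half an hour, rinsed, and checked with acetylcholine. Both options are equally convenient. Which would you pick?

Best answer: People usually worry about injuring the carotids, but neither of your options touches the neck.

The words that catch my eye are "whichever pentobarbital". They fix one ingredient and leave the rest of the product to chance, which lets results jump when purchasing changes. Sugar analysts meet this with an enzyme sold to remove fucose. Some preparations make fucose-free chains look as though they contained it, probably because a second enzyme comes along in the tube.

Your unspecified product would reach the endothelium through the blood, and here the known error is a false negative. Carotids taken after Pentoject show almost no flow response, whereas those taken after Euthatal respond normally. Excipients might account for that, but it hasn't been shown. Rinsing won't rescue the tissue, and most cells still pass the acetylcholine check, so you could wrongly decide that they don't sense shear.

Pick CO₂, at your approved fill rate, and expect nearly every cell to respond at 2–2.5 dyn/cm². If you ever need the injection, note the brand, batch and excipients, and run a few rats against CO₂ with flow as the only stimulus. Do that again whenever the unit changes product.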